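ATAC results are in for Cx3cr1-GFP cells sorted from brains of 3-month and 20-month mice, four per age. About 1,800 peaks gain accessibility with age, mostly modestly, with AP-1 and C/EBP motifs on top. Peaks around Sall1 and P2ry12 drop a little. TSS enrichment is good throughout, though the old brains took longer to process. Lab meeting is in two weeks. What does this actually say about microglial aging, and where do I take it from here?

Your data suggest a modest shift towards a primed, less homeostatic state, but age is confounded with processing time. Warm dissociation induces AP-1, so that is your least secure finding. The C/EBP, Sall1 and P2ry12 changes fit known aging biology, though handling or more border macrophages and monocytes in the GFP gate could contribute.

Before lab meeting, I'd do the following:

1. Plot each sample's gained-peak signal against processing time within each age. A trend implicates handling, though four mice per group can't exclude it.
2. Compare stress loci (Fos, Jun, Egr1, Dusp1) with aging loci (Apoe, Itgax, Clec7a, Axl), and check whether your gains track published aging expression data.
3. Inspect the sort plots and Mrc1 and Ccr2 accessibility for contamination, remembering that old cells are more autofluorescent.
4. Repeat the motif analysis against GC-matched unchanged peaks, and check that no single mouse drives it.

Present it as an age-associated accessibility shift, with the confound stated. Next, repeat with cold Dounce homogenization, interleaved ages and a CD11b-positive, CD45-low, CD206-negative gate. Include deliberately delayed young samples to test handling directly, and save cells for RNA. If the signal holds, single-nucleus multiome would distinguish a small change in all microglia from a large change in a subset.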